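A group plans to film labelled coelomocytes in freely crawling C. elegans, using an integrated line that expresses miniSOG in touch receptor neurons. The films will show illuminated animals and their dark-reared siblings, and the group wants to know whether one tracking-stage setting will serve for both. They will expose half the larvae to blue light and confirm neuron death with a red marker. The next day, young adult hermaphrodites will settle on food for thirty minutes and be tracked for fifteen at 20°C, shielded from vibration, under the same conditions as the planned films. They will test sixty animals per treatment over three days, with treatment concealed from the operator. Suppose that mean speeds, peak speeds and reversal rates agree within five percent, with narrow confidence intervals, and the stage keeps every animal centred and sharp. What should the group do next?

Losing the touch receptor neurons could plausibly change how a worm crawls, since animals without gentle touch sensation tend to be lethargic. Blue light and the reactive oxygen made by miniSOG could also injure neighbouring tissue or delay development. Those are good reasons to have run the comparison, but any effect that matters to the stage must appear in the animals' movement. Peak speeds and reversals are what make a tracker lose its target, and both agree within five percent, as does mean speed.

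Could that agreement be false? If the ablation had failed, I would be comparing two intact groups, but the red marker confirms neuron death. If the animals were still agitated from being picked, both groups might run equally fast for a while, but they have thirty minutes to settle and are shielded from vibration. Sixty animals per treatment over three days, with a blinded operator and narrow intervals, leave little room for a substantial difference hidden by noise or selective handling.

I also wonder about the dark-reared siblings, which still carry miniSOG when they reach the microscope. If the coelomocyte label needs blue excitation, filming could activate it, and blue light can itself provoke escape. However, the test uses the same conditions as the films, so whatever the illumination does to movement is already in these numbers. Damage during filming could matter to a later claim about touch neuron function, but the question here is whether the stage can keep up. It kept every animal centred and sharp, which also means that the averages are not concealing a few fast animals that were lost.

I am confident in the result for young adults on food at 20°C over fifteen minutes, and those are the animals and conditions they intend to film. Separate settings would add work and introduce a technical difference between the groups without solving any observed problem. The group should adopt the one tested setting for both treatments and go ahead with the films.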